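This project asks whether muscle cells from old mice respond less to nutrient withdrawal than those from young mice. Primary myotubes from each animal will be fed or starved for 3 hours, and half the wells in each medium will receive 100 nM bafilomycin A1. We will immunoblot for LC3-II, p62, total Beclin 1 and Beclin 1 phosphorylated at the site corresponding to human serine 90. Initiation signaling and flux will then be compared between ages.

Compare starvation signaling between ages using only wells that received no bafilomycin. At 100 nM for 3 hours, the drug can itself induce S90 phosphorylation in fed cells, probably by generating reactive oxygen species. Treating both ages identically does not cancel this effect. If the drug lifted the fed baseline more in old myotubes, they could appear less responsive to starvation even with a normal response.

First, confirm that the antibody recognizes the mouse site. Resolve any doubtful band with the nonphosphorylatable mutant equivalent to S90A.

Second, express phosphorylated Beclin 1 as a ratio to total Beclin 1, called P. For each animal, calculate P(starved)/P(fed) from untreated wells. Compare the logarithms of these ratios between ages, counting each mouse as one replicate.

Third, calculate P(fed with drug)/P(fed without drug) for each animal and present it as its own result. Evidence for the effect is qualitative and comes from human cancer cells, so this ratio will show whether it occurs in myotubes and how large it is. Do not assume that drug and starvation effects add.

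Fourth, pretreat spare fed wells with 5 mM N-acetylcysteine for 1 hour, then incubate them with or without bafilomycin. Prevention of the rise would support the oxidative explanation, which remains tentative. Leave these wells out of the age comparison because the antioxidant may alter autophagy.

Fifth, estimate flux for each animal and medium as loading-normalized LC3-II in treated wells minus that in untreated wells. Compare the pattern with p62 loss in untreated wells, since inflation of basal flux by the drug is possible, though unproven.

Finally, if the first cultures show a drug response close to the starvation response, pilot briefer treatments. Choose one that still builds up LC3-II with little phosphorylation, and apply it to both ages.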